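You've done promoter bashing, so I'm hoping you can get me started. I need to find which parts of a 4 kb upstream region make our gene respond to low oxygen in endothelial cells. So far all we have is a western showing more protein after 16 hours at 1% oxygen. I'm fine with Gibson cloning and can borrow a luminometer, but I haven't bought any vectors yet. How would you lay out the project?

First check that the response is transcriptional, because more protein could reflect translation or stability. Run qPCR for mRNA and intronic pre-mRNA after 0, 4, 8 and 16 hours at 1% oxygen, with VEGFA as a positive control and RPLP0 as a reference. Avoid GAPDH, which hypoxia induces. If pre-mRNA stays flat, study RNA or protein turnover instead.

If it rises, buy promoterless pGL4.10, a Renilla control such as pGL4.74 and a hypoxia response element reporter. Clone the 4 kb through the native transcription start and confirm induction before making truncations at about 2, 1, 0.5 and 0.2 kb. Conserved HIF motifs and endothelial HIF ChIP-seq peaks can guide the breakpoints.

Electroporate early-passage HUVECs, which lipofect poorly, using about 20:1 firefly to Renilla plasmid. Let them recover overnight, then compare 16 hours of hypoxia and normoxia, with triplicate wells in three experiments. Watch raw Renilla readings, since hypoxia can shift them.

Where fold induction drops, mutate candidate sites in the full construct and test that interval on a minimal promoter, as in pGL4.23. Then knock down HIF1A and EPAS1 to identify the factor. If the full 4 kb never responds, test distal or intronic HIF peaks instead.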